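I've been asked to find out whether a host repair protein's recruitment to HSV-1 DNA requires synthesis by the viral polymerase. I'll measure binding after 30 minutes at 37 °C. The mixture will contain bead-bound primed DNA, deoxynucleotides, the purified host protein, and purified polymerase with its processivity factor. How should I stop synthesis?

Phosphonoacetic acid and a no-polymerase condition are the obvious pair. Both remove one activity, though, and such tests can mislead together if that activity feeds a second process. In infected cells, polymerase blocks also slash viral RNA, possibly explaining why they abolish tRNA induction, which doesn't require replication.

That trouble needs templates to be transcribed. My mixture has no RNA polymerase and no ribonucleotides, so there is no viral RNA to lose. An ICP4 mutant or RNA spike-ins would have nothing to control for.

I'll use the ordinary design: complete reaction, phosphonoacetic acid and polymerase omitted, measuring DNA synthesis and bound host protein in each.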